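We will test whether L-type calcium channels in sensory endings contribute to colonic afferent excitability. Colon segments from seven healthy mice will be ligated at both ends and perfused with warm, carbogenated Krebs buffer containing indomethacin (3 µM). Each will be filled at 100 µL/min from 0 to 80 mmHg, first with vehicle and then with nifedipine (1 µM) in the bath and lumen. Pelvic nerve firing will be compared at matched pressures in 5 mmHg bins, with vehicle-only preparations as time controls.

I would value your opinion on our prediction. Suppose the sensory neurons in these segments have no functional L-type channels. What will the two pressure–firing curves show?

Let's draw the chain: pressure acts on the wall, the wall deforms the endings, and the endings fire. Matching pressure only matches the stimulus if the wall behaves the same way in both runs. But colonic smooth muscle depends heavily on L-type channels, and 1 µM nifedipine will remove much of its tone and most of its phasic contraction, whatever the neurons express. Indomethacin suppresses prostaglandin production but does not paralyse the muscle.

So at a given pressure we are comparing an actively contracting tube with a relaxed, wider one. Many pelvic afferents respond to muscle contraction as well as stretch, and they lose that drive. The relaxed colon also takes more volume to reach each pressure, so at 100 µL/min the ramp is slower and the endings have longer to adapt. Both changes tend to reduce firing, although the extra stretch could increase it in some fibres.

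Is this large enough to matter? Near 80 mmHg, passive connective tissue bears most of the load, so the difference may narrow. At low and middle pressures, however, active muscle force is comparable to the applied load, and that is where many pelvic afferents are recruited. Our time controls account for rundown and repeated distension, but their muscle stays active, so they cannot cancel this effect.

We should therefore expect the curves to differ even with no neuronal L-type channels. Most likely the nifedipine curve will lie lower, particularly at low to middle pressures, mimicking reduced excitability, though the direction is less certain than the mechanical change. We should compare pressure–volume curves, using filling time for volume, and record diameter. To test the endings themselves, we should add nifedipine after relaxing the muscle by a route independent of L-type channels and confirm that compliance no longer changes, or delete the channels selectively in sensory neurons.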